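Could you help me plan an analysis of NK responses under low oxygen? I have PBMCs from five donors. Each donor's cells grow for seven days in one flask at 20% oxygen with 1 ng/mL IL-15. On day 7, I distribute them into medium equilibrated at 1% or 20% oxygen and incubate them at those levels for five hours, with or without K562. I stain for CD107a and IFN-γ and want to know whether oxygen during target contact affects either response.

Your day 7 harvest is suitable, and an ordinary paired comparison will answer the question. Week-old PBMCs become misleading when the arms have spent that week at different oxygen levels. The normoxic NK cells then divide and apparently lose cytokine output while the hypoxic cells barely divide, which can reverse the IFN-γ difference. Your two arms come from the same flask on the day of the assay. They share a division history, and five hours is too short for that to diverge meaningfully.

Go ahead as planned. Mix each flask well, use the same cell numbers and effector-to-target ratio in both arms, and gate on live CD3-negative, CD56-positive cells. For each marker, subtract the percentage positive without targets from the percentage positive with K562 at the same oxygen level. Plot the two corrected values for each donor, joined by a line, and report the mean paired difference with its confidence interval.

You do not need an earlier harvest or division-matched gates. Interpret any difference as an acute effect of oxygen on these responses in IL-15-cultured cells.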